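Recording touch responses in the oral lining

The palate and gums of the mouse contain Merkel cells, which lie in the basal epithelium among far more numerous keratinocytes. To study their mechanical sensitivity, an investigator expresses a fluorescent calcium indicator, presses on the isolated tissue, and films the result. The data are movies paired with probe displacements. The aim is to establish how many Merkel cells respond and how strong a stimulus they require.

The customary approach is to borrow Atoh1-CreERT2 from skin research and treat every labeled region as Merkel cells. In the adult mouth, however, most of the label can lie in other cells. Non-Merkel cells, probably keratinocytes, also respond to compression, sometimes in spreading waves. Because their calcium signals are real, motion correction cannot remove the error.

A sound experiment begins with identity. Express GCaMP6f using VGLUT3-Cre, which marks palatal Merkel cells with high specificity, although it also labels some sensory neurons. In gingiva, accept only clustered cells, because most scattered ones are not Merkel cells.

Next, stain whole mounts from each region for GFP and the Merkel marker keratin 8 (K8), and calculate two ratios, substituting areas if cells cannot be separated.

Specificity = double-positive cells / GFP-positive cells

Coverage = double-positive cells / K8-positive cells

Poor coverage means that cells are missed, whereas poor specificity means that responses cannot be attributed. Evidence on Atoh1-CreERT2 is sparse and may not extend to every allele or schedule, so any driver that proves specific is acceptable.

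Once the label is validated, proceed as follows.

1. Loosen the epithelium in room-temperature dispase, allowing 1–1.5 hours for palate or 2–3 hours for gingiva, and peel it away. For palate, select the flat region behind the rugae.
2. Lay the basal surface on a coverslip, overlay 1.5–2% low-melting agarose, and transfer it to an inverted microscope.
3. Deliver progressively deeper one-second compressions with a flat probe, 45–90 seconds apart.
4. Align the frames, drop those out of focus, and subtract background.
5. Compute (F − F0)/F0, where F0 is baseline fluorescence, for individual cell bodies of 9–12 µm. Omit irregular patches and cells that fail to recover.
6. Confirm viability with 75 mM KCl. Expect nearly all Merkel cells to react, although perhaps one in five responds mechanically.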